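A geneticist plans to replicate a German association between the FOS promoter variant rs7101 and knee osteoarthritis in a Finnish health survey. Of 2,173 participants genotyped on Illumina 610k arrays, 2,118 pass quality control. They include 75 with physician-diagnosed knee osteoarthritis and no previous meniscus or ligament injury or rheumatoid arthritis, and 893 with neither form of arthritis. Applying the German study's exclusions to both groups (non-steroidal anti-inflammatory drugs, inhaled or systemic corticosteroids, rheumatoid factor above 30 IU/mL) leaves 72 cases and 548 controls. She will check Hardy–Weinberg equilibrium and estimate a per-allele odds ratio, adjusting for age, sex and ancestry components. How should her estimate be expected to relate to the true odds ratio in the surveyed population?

What catches my eye is that the exclusions remove 345 of 893 controls, about 39%, but only 3 of 75 cases, or 4%. I would expect people with osteoarthritis to use more anti-inflammatory drugs, so I would check the coding and the handling of missing values. Still, unequal losses do not themselves bias an odds ratio. Retention has to depend on genotype, and do so differently in cases and controls.

Could it? FOS takes part in inflammation, so a link between rs7101 and medication use or rheumatoid factor is conceivable. But if the allele odds differed by 10% between excluded and retained controls, the estimate would shift by only about 4%. Creating an odds ratio of 1.5 from nothing would need a difference of roughly two- to threefold. That is implausible for a common variant and such a mixed set of reasons for exclusion. Ancestry adjustment also limits any indirect link through regional differences.

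Next I compare that with sampling error. Assuming an allele frequency near 0.25, I get a rough standard error of 0.2 for the log odds ratio, so the 95% interval would run from about two-thirds of the estimate to one and a half times it. The 72 cases set that width, and restoring all the controls would barely narrow it. A true odds ratio of 1.3 could easily fail to reach significance.

I would expect her estimate to be approximately unbiased for the population odds ratio under her case definition, but imprecise, with no good reason to predict inflation or attenuation from the exclusions. She can proceed as planned, report the interval, and confirm that using all 75 cases and 893 controls gives a similar value. A nonsignificant result alone would not refute the German association.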